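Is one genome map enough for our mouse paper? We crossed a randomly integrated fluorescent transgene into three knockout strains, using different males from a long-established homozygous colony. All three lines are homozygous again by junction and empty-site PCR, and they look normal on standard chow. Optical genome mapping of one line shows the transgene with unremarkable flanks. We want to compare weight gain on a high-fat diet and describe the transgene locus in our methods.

You need to examine all three lines. Your PCRs establish that the junction is present and the empty site is absent. Chromosomes with and without a large adjacent duplication can both pass. If the colony held a mixture, different males could have founded lines with different structures, however tight the linkage. Structure might also change during breeding, and an effect on weight could stay invisible on chow.

1. Identify the male behind each line, and collect tissue from the generation going on the diet.

2. Map or long-read sequence each line, assembling its locus independently. This matters most, because further work on the mapped line cannot tell you what the others inherited.

3. Examine coverage for several hundred kilobases on both sides, since a duplication longer than your molecules can leave normal-looking flanks. Divide each window by the genome-wide median. At an autosomal locus, about 1 is normal, 1.5 suggests a heterozygous duplication and 2 a homozygous one. Optical coverage is coarse, so use sequencing depth for smaller segments and split reads for exact breakpoints and orientation.

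4. Screen for any variant in each line and the source colony by breakpoint PCR or digital PCR. With n randomly chosen mice, your chance of catching a type at frequency p is 1 − (1 − p)^n. Fourteen give about 95% if one mouse in five carries it. Sample across litters.

5. Feed source colony animals the high-fat diet and inspect individual weights within each sex for distinct classes.

6. Rebuild the decisive genotype with an independent integration. Check whether weight gain follows the knockout or cosegregates with a variant. Two existing lines could agree simply because they share a rearrangement.

The evidence behind this advice comes from one plant locus and gives no rate for mice. Until you have checked, describe the other two lines as homozygous for the transgene with flanking structure undetermined.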